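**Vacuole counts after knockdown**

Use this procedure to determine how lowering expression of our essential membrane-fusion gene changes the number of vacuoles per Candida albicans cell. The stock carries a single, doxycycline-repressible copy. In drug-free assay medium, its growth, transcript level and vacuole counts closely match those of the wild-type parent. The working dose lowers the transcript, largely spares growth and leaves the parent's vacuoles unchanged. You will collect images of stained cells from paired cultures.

1. Use untreated stock as the control. Such strains can be defective without repressor, as happens with ARF2, making paired cultures understate a gene's role. Here, however, vacuole number itself matches wild type, so the baseline is sound for this assay.
2. Split one culture and add the working dose to half, so that only repression differs.
3. Stain, image and count both halves identically, to keep handling from biasing the result.
4. Report the treated versus untreated difference as the knockdown's effect, since there is no baseline deficit to include.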